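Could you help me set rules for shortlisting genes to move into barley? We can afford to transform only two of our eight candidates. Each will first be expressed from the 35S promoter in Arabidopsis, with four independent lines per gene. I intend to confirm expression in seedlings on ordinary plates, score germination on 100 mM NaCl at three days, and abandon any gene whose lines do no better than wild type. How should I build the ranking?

Confirming expression on ordinary plates and then ranking by salt germination is the customary route, but it can eliminate a useful gene. In Arabidopsis, a strongly expressed 35S transgene can lose much of its transcript under salt. This happens with willow SmAP2-17, where the loss probably hides a protective effect, so check your candidates before cutting any.

Grow every line and wild type on both ordinary and 100 mM NaCl plates, with three biological replicates, and harvest at three days. Run qRT-PCR using reference genes that are stable under salt. For each medium, calculate ΔCt = Ct(transgene) − mean Ct(references). The fraction of transcript retained is 2^−(ΔCt on salt − ΔCt on ordinary medium). Values near one mean steady expression, and any fall should be judged against replicate variation.

Put that fraction beside germination in your table. Rank genes using lines that hold their expression, starting with the lowest ΔCt on salt. Keep a gene on an unresolved list if it fails to protect while its transcript falls across lines. Abandon it as ineffective only if the transcript persists and germination is no better.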